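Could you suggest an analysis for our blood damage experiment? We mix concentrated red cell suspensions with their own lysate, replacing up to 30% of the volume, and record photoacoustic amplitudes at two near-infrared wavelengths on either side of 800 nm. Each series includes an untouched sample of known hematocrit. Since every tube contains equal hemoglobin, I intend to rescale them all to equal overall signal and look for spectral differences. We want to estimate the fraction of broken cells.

Skip that rescaling, because it would erase your measurement. In concentrated blood, near-infrared amplitude falls with lysis even when hemoglobin is conserved, so apparent hemoglobin tracks intact cells.

Keep geometry fixed and normalize only by fluence and gain. Using the hemoglobin extinction coefficients, solve P = εHb·a + εHbO2·b at both wavelengths, and take T = a + b. With T0 from the untouched sample, the lysed fraction is approximately 1 − T/T0. Supporting evidence is limited, and this formula can overestimate heavier lysis, so calibrate it against your known mixtures.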